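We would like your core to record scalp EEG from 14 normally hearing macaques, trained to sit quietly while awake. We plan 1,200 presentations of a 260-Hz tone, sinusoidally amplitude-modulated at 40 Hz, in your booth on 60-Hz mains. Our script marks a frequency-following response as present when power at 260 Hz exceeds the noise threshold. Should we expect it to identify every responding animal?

The usual fear in animal work is that anaesthesia will weaken the response, but your monkeys will be awake.

We would look instead at the script's reliance on a single indicator. When an indicator accompanies most positives but not all, the exceptions are filed as negatives and never revisited. In neuronal cultures, a glowing reporter marks synapses that have been experimentally silenced, yet some dark ones are silent too and get used as active controls.

A monkey without a carrier peak could be misfiled in that way, lowering your count and casting doubt on a healthy animal. Human listeners occasionally have a detectable response only at one of the tone's sidebands. The explanation is unsettled and the evidence sparse, so we can't promise that macaques do this or predict how often.

We would find out by counting a response at either the carrier or a clean sideband. Yours fall at 220 and 300 Hz, and mains contaminates 300 Hz. Have the script test 220 and 260 Hz in every animal, each at 0.025, and print which passed. It should return "not detected" only when neither does.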